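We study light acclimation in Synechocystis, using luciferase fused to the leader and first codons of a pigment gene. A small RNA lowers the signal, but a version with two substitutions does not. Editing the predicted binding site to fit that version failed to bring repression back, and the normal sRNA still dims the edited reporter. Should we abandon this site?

Keep it for now. Those sRNA bases may also bind a second site, which would still fit the normal sRNA and mismatch your variant. Search the leader and early codons for complements to the 10–15 nucleotides spanning the substitutions, including weak matches with wobble pairs. Compensate the candidates individually and together. Test every reporter, including the original, with each sRNA, dividing its own empty-vector luminescence by its luminescence with sRNA. If specificity switches only when both sites are edited, both contribute. Your present result cannot exclude pairing.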